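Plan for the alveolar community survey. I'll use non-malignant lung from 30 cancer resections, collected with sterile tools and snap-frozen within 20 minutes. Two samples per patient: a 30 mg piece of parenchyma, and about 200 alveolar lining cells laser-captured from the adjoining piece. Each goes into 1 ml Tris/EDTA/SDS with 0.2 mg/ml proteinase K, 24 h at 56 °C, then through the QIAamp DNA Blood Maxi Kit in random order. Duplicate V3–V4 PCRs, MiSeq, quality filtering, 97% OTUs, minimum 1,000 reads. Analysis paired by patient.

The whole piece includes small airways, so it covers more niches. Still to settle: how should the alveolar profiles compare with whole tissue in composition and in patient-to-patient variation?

The PCR responds to any bacterial 16S DNA in the tube, so I need to know how much the lung contributes. At a rough one to a hundred bacteria per thousand human cells, 200 captured cells would carry between none and twenty. A Maxi column, built for millilitres of blood, will lose some of that DNA and dilute the rest, leaving perhaps a few copies or none per PCR. Reagents, columns and capture materials can readily supply tens to hundreds.

If the alveoli were sterile, I could therefore still get diverse profiles exceeding 1,000 reads. Randomisation and pairing won't help, because the contaminant share tracks sample type. The 30 mg piece holds roughly ten thousand times more cells or more, so it has a better chance of rising above background.

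I expect the alveolar profiles to be mostly reagent contaminants, distinct from whole tissue and more alike across patients, apart from random dropout. Whole tissue should show more patient-specific airway taxa, with some background too. That contrast would not demonstrate a conserved alveolar community. Before using the cohort, I'd pilot far more captured cells with a microscale extraction, running extraction blanks and empty-area captures through both 16S qPCR and sequencing, and interpret only what clearly exceeds them.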